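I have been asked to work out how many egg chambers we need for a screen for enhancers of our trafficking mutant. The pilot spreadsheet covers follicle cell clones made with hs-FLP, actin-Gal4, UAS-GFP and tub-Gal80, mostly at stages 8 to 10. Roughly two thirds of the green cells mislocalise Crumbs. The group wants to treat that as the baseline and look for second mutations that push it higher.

Before sizing anything, I need to know whether there is room for enhancement. With this driver, cells that retain Gal80 can turn green from stage 6, probably because Gal4 outstrips repression. Our defect might already be fully penetrant, so the pilot genotypes are uncertain.

The evidence is one lab's unquantified observation, so I'll image matched flies lacking FLP under identical conditions. At each stage, their green fraction L and our experimental green fraction G give a mutant fraction of about m = (G − L)/(1 − L), assuming equal leakage and that all mutants are green. Complete penetrance would then read as roughly m/G.

The real baseline must come from chambers younger than stage 6, or from late clones marked by loss of ubiquitin-driven nuclear RFP. Handling damage can strip both nuclear markers and Crumbs from healthy-looking cells, so I'll separate ovarioles gently with needles, pipette only after fixing, look for twin spots and inspect identically handled clone-free ovaries. If every verified late clone is defective, we need another readout.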